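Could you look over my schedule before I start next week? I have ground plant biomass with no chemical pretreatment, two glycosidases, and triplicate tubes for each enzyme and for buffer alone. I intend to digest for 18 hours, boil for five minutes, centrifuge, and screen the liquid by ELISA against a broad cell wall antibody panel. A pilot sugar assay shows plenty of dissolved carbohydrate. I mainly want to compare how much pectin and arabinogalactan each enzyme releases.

Take the boil out of your schedule. It can erase much of the soluble arabinogalactan and rhamnogalacturonan-I signal, probably by precipitating proteins joined to those glycans. Boiled buffer controls would share the loss and leave you unaware of it.

At 18 hours, give the tubes 5 minutes on ice and centrifuge them at 4 °C for 15 minutes at 4,000 × g. Filter cold through low-binding 0.2 µm units, snap-freeze single-use aliquots, and store them at −80 °C. Thaw on ice and coat at a shared dilution, since you are comparing release.

Add enzyme-only blanks and an extra triplicate of biomass in buffer that you do boil. The effect has not been mapped across tissues and buffers, so return to heating only for antibody groups where boiled and chilled controls agree within replicate variation.

Finally, ice leaves the enzymes intact. Coat clarified control liquid containing a little soluble substrate, with and without freshly added enzyme. If the signal drops, measure that substrate in heat-inactivated aliquots, and reserve unheated aliquots for pectins and arabinogalactans.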